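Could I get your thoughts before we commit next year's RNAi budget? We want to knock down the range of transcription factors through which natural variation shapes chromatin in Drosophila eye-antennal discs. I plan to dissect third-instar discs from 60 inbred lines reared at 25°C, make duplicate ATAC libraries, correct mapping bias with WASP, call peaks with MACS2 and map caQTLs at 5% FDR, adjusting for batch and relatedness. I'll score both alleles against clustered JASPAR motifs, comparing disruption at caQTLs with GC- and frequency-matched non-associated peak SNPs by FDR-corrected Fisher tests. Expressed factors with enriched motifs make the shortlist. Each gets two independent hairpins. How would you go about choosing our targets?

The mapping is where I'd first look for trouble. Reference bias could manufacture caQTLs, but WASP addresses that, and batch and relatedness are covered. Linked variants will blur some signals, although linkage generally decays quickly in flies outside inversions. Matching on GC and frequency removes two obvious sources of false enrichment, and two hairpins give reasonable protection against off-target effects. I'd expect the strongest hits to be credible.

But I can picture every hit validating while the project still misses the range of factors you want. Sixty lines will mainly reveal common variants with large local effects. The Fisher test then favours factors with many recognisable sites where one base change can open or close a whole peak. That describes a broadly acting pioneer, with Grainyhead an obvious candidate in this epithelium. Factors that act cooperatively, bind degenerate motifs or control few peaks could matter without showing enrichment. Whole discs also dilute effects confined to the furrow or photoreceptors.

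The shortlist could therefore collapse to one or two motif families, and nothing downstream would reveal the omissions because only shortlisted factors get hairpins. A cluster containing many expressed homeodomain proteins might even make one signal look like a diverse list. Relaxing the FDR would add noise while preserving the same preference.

How much of that preference comes from testing all peaks together? The disc contains progenitors, furrow cells, photoreceptors and antennal cells, and a factor confined to one population can act only in regions open there. Its caQTLs are a small share of the total, while matches to its motif elsewhere are mostly inert. Strong enrichment within its own regions could therefore shrink to nothing in the pooled table, however well the controls are matched. Testing those regions separately should restore the contrast for variants that bulk mapping detects.

I'd keep the mapping and add that analysis before choosing targets. Define each cell type's accessible regions from a single-cell ATAC atlas of the same tissue and stage, which can come from unrelated flies. Compare the caQTLs in each set with non-associated SNPs from that same set, so that motifs merely common there don't look enriched. Apply FDR correction across motifs and sets, and shortlist factors expressed in the matching cells alongside the pooled hits.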